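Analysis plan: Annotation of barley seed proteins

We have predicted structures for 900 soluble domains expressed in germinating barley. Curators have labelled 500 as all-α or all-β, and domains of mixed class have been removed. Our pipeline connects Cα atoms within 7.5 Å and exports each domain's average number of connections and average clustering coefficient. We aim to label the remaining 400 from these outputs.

The 7.5 Å radius is long enough to close triangles in sheets and helices alike, masking differences these averages can otherwise detect. We will therefore regenerate networks across 5.0–8.5 Å, with 0.1 Å increments between 5 and 6 Å. We anticipate separation near 5.5 Å and its loss at 5.0 Å, where mostly chain links remain. Two-feature logistic regressions on training families will determine the radius. Because transfer to predicted coordinates is unproven, we will check accuracy on reserved, labelled families and report the usable range before annotating anything.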